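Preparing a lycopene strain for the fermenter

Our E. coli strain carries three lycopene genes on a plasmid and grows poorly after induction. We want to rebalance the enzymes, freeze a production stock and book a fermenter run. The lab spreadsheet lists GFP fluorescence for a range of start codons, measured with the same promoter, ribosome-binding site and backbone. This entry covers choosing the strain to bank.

1. Choose the strain by screening the pathway itself. A start codon's strength can shift severalfold and change rank between genes despite identical upstream DNA, so a design based on GFP could waste the run.
2. Check each gene's first few codons for other in-frame starts, which may sustain expression after any substitution.
3. Amplify each gene with N at all three start positions, and join them by Golden Gate assembly. Sequence the pool to confirm that all four bases appear evenly. This retains codons that were dark in GFP but might work here.
4. Prescreen for red colonies, because 262,144 combinations are too many to extract. If a fraction f is acceptable, n colonies include one with probability 1 − (1 − f)^n.
5. Compare lycopene, intermediates and biomass with the parent. Accumulating phytoene suggests that the desaturase is limiting.
6. Sequence, rebuild and retest the best clones, including those with unusual starts, to exclude chance mutations. Evidence for this approach in pathways is thin, so bank only a strain whose advantage repeats.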